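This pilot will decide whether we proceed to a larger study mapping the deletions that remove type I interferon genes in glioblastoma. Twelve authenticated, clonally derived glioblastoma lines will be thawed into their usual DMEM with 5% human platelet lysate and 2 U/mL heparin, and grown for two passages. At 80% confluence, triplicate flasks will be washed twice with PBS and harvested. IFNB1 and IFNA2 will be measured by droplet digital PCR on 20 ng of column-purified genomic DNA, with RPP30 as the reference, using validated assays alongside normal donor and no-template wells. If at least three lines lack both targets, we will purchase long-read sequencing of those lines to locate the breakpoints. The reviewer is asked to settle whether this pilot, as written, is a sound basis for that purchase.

The purchase rests on absent signal, so I would first ask whether an intact gene could read as missing. Heparin is the obvious worry, since it inhibits PCR and can follow DNA through a column. But you start with only 2 U/mL and wash twice before purification, and endpoint counting in droplets tolerates partial inhibition well. Enough carryover to erase both interferon signals should also damage RPP30, giving you a visibly failed sample instead of a convincing deletion.

Could a deleted gene read as present? Platelet lysate is human material and may contain some donor DNA. However, platelets have no nuclei, the washes remove most of the medium, and what remains is diluted by the DNA of a nearly confluent flask. At most I would expect a few stray droplets, far below the signal from one retained copy per cell. Surviving normal cells would matter in a primary culture, but these lines are clonal and authenticated, and two passages leave little time for drift.

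Too little DNA would make zero counts meaningless, while too much would saturate the droplets. At about 3.3 pg per haploid genome, 20 ng provides roughly 6,000 copies of a normal locus. Across a typical 20,000 droplets, that is comfortably clear of both problems. Aneuploidy could shift the ratio to RPP30, but it would not turn a retained gene into zero. A primer site variant could silence one assay, but is very unlikely to silence two separate ones.

That leaves whether the rule selects the right lines. Both genes lie in the 9p21 interferon cluster near CDKN2A, where homozygous deletions are common in glioblastoma. Requiring loss of both will pass over some partial deletions, but those it selects are just what you want to map, and long reads suit this repetitive region.

I am confident that the pilot is a sound basis for the purchase. Run it as written, and buy the sequencing if at least three lines lack both targets.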